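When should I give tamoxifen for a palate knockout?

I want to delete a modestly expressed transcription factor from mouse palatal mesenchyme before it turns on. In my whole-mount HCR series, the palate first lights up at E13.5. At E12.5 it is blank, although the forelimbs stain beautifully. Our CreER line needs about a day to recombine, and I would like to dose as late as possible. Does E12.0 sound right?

Confirm that onset before scheduling injections. Whole mounts can overlook weak facial expression, so you could be deleting after the gene has acted. Beautiful forelimbs cannot certify an empty palate, and more probe cannot either.

Freeze unfixed heads in OCT, section serially through the palate, fix on the slide and repeat the HCR. Start at E13.5 and go younger until several embryos show nothing above neighboring no-probe sections. Time recombination to finish by that negative stage.

Evidence for this delay comes from the lower jaw, so measure it in your palate instead of subtracting a guessed interval.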